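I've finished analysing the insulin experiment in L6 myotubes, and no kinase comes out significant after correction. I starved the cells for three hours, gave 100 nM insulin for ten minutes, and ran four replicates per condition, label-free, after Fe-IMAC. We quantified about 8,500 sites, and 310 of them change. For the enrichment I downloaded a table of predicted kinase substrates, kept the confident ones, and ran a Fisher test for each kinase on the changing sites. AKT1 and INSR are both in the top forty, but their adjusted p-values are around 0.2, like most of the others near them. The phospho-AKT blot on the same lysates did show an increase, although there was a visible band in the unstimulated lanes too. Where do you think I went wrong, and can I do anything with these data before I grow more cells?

My best bet is that the enrichment method lost the signal, and 310 changing sites should be enough to recover it. First look at the rat equivalents of AKT S473, PRAS40 T246, GSK3B S9 and TBC1D4 T642. Clear increases point to the analysis, while weak ones point to the stimulation.

1. The confidence filter may have left tiny or nearly identical substrate sets. Check their sizes and overlap, then try a looser cutoff. Similar adjusted p-values alone aren't diagnostic, because correction often creates ties. Also check the species, since a human table needs mapping to rat by flanking sequence.

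2. Fisher testing discards effect size and, if you pooled increases and decreases, direction. Run PTM-SEA on moderated t-statistics or KSEA on log fold changes for all 8,500 sites. Start with curated substrates and expressed kinases with at least five measured sites. If you keep Fisher, separate the directions and use quantified sites as background.

3. Basal signalling may be compressing the response, although a visible unstimulated band is normal. If the markers barely rise, pilot thorough serum washout with three, six and sixteen hours of starvation by blot before repeating the MS.

Expect AKT, S6K and mTOR to lead. INSR may never score because Fe-IMAC yields few phosphotyrosines. If enrichment stays weak, the canonical sites and quantified blot can still document the response.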